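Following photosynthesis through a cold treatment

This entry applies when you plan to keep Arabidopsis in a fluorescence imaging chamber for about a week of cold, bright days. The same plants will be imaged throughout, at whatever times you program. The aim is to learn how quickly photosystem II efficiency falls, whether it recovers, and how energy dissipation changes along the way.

1. Program hourly daytime measurements to begin with. Choosing the interval from kinetics alone risks confusing a measurement effect with a cold effect, because more frequent saturating-pulse measurements are reported to inhibit chilled Arabidopsis substantially. The observation is preliminary and the cause unknown. Hourly sampling is workable for about a week of eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹, but is not proven harmless.

2. Reserve matched plants that get the same cold and light without daytime pulses or dark periods. You need them because the inhibition has no established signature in the traces. Run both groups together, since ΦPSII and Fv/Fm shift between runs even in one chamber.

3. Raise the light in stages, for example from a growth level of 100 to 500 and then 800 µmol photons m⁻² s⁻¹. Acclimate for 24 hours at 21 °C, then record one warm day so that you have a baseline before cooling.

4. Record Fo and Fm before each dawn, when the leaves are dark-adapted. Calculate Fv/Fm = (Fm − Fo)/Fm.

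5. Record F′ and Fm′ hourly in the light. ΦPSII = (Fm′ − F′)/Fm′ gives operating efficiency, and NPQ = Fm/Fm′ − 1 gives non-photochemical quenching.

6. If you need NPQ components, follow each reading with two minutes of darkness and another pulse for Fm″. Two minutes reportedly allows most fast relaxation, while longer darkness reportedly causes stress responses. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1.

7. Compare predawn Fv/Fm, final ΦPSII and growth between the groups to see whether measuring carries a cost. If the regularly measured plants do worse, try a longer interval and retest. Adopt a schedule faster than hourly only after that schedule shows no penalty in this comparison.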